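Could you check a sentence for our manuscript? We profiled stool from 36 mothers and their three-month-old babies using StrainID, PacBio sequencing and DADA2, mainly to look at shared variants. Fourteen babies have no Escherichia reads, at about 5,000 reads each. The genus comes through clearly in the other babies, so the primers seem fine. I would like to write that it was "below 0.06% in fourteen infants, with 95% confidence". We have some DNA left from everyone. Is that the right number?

Please leave the number out for now. This kind of workflow can report nothing for a genus that makes up 10% or more of a sample, yet pick it up in other samples. Your positive babies show only that their own Escherichia was recoverable.

Your calculation is 3/N. It should be roughly 3/(N × r), with r describing how well the organism is recovered compared with the rest of the community. Since r may be almost zero, neither extra reads nor a modest safety margin will rescue it. Here is what I would do.

1. Extract and sequence a mock exactly as you did the stool, preferably including infant Escherichia isolates. Confirm that all members turn up, and trust the result for those strains alone.
2. Go back to the reads before length filtering and DADA2, and classify them. Check unassigned variants and other Enterobacteriaceae, especially anything labelled Shigella. If nothing turns up, PCR failure is still possible.
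3. Above all, send the fourteen extracts for V3–V4 sequencing, together with known positives and extraction blanks. Different primers give you an independent look.
4. Where Escherichia clearly exceeds the blanks, report a long-read false negative. Elsewhere, give the short-read assay's validated detection limit, as a proportion of 16S copies.
5. If you cannot retest, write: "Long-read profiling did not detect Escherichia in fourteen infants (about 5,000 reads each). The method can overlook abundant taxa, so these infants cannot be assumed to have little or none."

Describe carriage as at least 22 of 36, and bear in mind that a missed genus makes a baby's community look simpler and its other members larger. The variants you did detect remain useful for your sharing analysis.

Reports from other groups are mixed, and neither the frequency nor the cause of these losses is settled. Your mock and retests will show how much they matter in your hands.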